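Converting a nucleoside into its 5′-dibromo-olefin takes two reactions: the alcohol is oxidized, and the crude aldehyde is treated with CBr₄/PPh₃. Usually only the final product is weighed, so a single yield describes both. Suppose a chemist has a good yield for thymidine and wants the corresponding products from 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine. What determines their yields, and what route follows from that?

The overall yield equals the fraction oxidized, times the fraction surviving as aldehyde, times the fraction olefinated and recovered. If survival approaches zero, improving the other factors achieves little. These uridines, unlike thymidine, largely divert into unreactive polar material. One unconfirmed explanation is that their C3′-endo pucker brings aldehyde and uracil together.

The base must therefore be blocked before any aldehyde exists. Because benzoyl chloride also esterifies alcohols, the order follows: benzoylate N3 while the 5′-oxygen is tritylated, detritylate, oxidize and olefinate. Anticipate around 50% across the last two reactions, and verify that on a small portion.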